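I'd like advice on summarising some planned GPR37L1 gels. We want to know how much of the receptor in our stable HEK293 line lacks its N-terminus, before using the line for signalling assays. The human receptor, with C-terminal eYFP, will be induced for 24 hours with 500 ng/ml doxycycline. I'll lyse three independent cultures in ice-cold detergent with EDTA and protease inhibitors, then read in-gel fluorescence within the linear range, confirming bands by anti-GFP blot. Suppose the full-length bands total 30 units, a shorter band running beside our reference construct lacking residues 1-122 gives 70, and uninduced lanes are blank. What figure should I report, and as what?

Let's start with what one unit of signal means. Each receptor carries one C-terminal eYFP whether or not its N-terminus is present, so fluorescence in the linear range counts both forms about equally, with no correction for length. We need unboiled samples to keep eYFP fluorescent, but the same handling applies to both forms.

Could we be creating the short form during lysis? To account for most of that band, proteolysis would have to cut a large share of the receptor into one discrete product despite the cold, EDTA and inhibitors. That is unlikely, and a few percentage points of extra cleavage would not change our reading.

Could the band be something else? Blank uninduced lanes and the anti-GFP blot tie it to our construct. Free eYFP, at about 27 kDa, would run well below the reference lacking residues 1-122, and unglycosylated full-length receptor should run above it, given roughly 13 kDa of extra polypeptide. N-terminal truncation is therefore the natural assignment, although matching mobility does not locate the exact cut.

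So we calculate 70/(70 + 30) and report that about 70% of the fluorescent GPR37L1-eYFP in whole-cell lysates is N-terminally truncated, co-migrating with the Δ1-122 reference, after 24 hours with 500 ng/ml doxycycline. We work out that fraction for each culture and give the mean and spread. It describes the total cellular pool at steady state or near it, so the surface proportion may differ, but we should approach the signalling assays knowing that most receptor in this line lacks its N-terminus.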